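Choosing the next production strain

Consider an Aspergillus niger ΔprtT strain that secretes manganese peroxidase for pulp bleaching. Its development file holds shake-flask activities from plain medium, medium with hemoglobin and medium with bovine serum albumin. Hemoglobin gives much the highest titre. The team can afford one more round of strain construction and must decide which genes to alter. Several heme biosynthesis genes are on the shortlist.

Before choosing genes, establish what hemoglobin contributes, since it supplies both heme and protein. Even in a ΔprtT host, heme-free soy protein or skim milk can reproduce its roughly tenfold or greater boost, while hemin may do nothing. Albumin recovers only a small share and can inhibit at high doses. Used as the sole protein control, it can send a team after a heme shortage that does not exist.

1. Autoclave 50 g/L stocks of soy protein and skim milk for 15 minutes. Filtered soy works less well. Filter the hemoglobin, because autoclaving it can cost over half the titre.
2. Set up cultures with no supplement, freshly prepared hemin, 5 g/L soy, 7.5 g/L milk, and protein plus hemin. Include hemoglobin at matching protein doses. Give every flask 5 g/L casamino acids to help separate protein effects from nutrition.
3. Begin near 25 °C, initial pH 4.5 and 200 rpm. Try several doses and sample daily for four days, because unsupplemented activity can peak early.
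4. Using blank-corrected activities at matched times and protein doses, calculate (supplemented − unsupplemented)/(hemoglobin − unsupplemented).
5. If soy or milk scores near or above one, added heme is unnecessary. Direct construction toward proteolysis and secretion, and keep supplementing. Disrupting the putative secretion regulator vsm1 may offer a modest gain.
6. Give heme genes priority only if hemin helps, alone or with protein.

Added protein may divert residual proteases, but this is unproven. To check, follow enzyme survival in cell-free spent medium with and without protein or protease inhibitors.

Results differ between laboratories, and hemin sometimes helps, so confirm the pattern in your strain and medium before cloning. Bear in mind that soy and milk complicate purification and cannot serve in a chemically defined process.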